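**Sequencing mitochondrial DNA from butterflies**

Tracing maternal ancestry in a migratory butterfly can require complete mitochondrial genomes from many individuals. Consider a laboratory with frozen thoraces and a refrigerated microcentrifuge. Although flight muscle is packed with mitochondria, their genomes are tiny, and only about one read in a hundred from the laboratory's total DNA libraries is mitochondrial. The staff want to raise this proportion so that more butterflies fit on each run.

The familiar scheme assigns nuclei to a 1,000 × g pellet and mitochondria to the next one. Thorax can break this rule. In moths, nuclear DNA persists into the 6,000 × g pellet, which is consequently no richer in mitochondrial DNA than intact tissue. The remedy is to set that pellet aside and spin its supernatant harder.

Disrupt the tissue in cold sucrose buffer and save a sample. Centrifuge successive supernatants at 1,000, about 6,000 and finally 13,000 × g, allowing 10 minutes at 4 °C each time. Extract the last pellet for sequencing.

These settings rest on a single moth species, so tune the middle one by testing 2,000 to 8,000 × g in steps of 2,000. For the saved sample and both later pellets, use qPCR to find ΔCt, the Ct of a single-copy nuclear gene minus that of a mitochondrial gene. Each cycle gained over the saved sample represents about twofold enrichment. Favor the force that maximizes final enrichment while leaving enough DNA, and verify the read proportion before pooling many libraries.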